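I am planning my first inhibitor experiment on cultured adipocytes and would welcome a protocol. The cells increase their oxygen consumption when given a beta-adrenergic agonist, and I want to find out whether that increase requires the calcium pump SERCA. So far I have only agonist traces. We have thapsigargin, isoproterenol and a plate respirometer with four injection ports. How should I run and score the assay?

Each reading in this assay sums all the oxygen the cells are using, including any extra consumption caused by the inhibitor. Thapsigargin can push resting respiration up without altering the level reached with agonist. A response scored from that raised floor looks inhibited even though stimulated respiration is intact, so you must capture the rate before the drug enters.

1. Prepare medium with glucose and 2% fatty-acid-free albumin. Load the cells untreated and record their baseline, B.
2. Deliver 5 μM thapsigargin or vehicle from the first port. Measure every six minutes for about an hour to get the post-drug level, D.
3. Deliver 100 nM isoproterenol and follow the trace through its peak, P.
4. Add oligomycin to test whether the response is ATP-linked, and finish with antimycin A.
5. Plot the whole run. Compare D − B, P − B and P − D between groups.
6. From group means, calculate the sensitive fraction as 1 − (P − B)drug / (P − B)vehicle.

Base your conclusion on P − B. A decrease supports dependence once you have excluded toxicity. If it holds steady while P − D falls, you have shown only a baseline shift. Subtracting thapsigargin-only wells will not help, because that assumes the drug and agonist effects add together and so repeats the error.

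Back up the result with SERCA2 knockdown and with 20 μM BAPTA-AM to chelate calcium, since albumin may bind the drug and other pathways may compensate. Use FCCP in parallel wells to see whether the peak is at the respiratory ceiling. Include a positive control, such as combined ATGL and HSL inhibition, which should remove most of the response in UCP1-knockout brown adipocytes.

Expect little SERCA dependence in those particular cells. The evidence is limited and comes from mouse cultures, so measure D − B in your own system.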